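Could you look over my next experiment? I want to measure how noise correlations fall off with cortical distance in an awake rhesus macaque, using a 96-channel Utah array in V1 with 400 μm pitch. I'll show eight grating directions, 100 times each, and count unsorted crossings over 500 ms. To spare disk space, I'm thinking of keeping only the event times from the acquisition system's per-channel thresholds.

Change the storage plan first. You need continuous voltage so that you can whiten across channels before detection, and event times cannot be whitened. On arrays like yours, large fractions of unwhitened crossings fall within ±0.5 ms of crossings hundreds of micrometres away, and correlations run broadly higher. That would feed straight into your distance curve. Whitening removes most of these coincidences and leaves rates and waveforms intact on most electrodes.

1. Filter forward and backward with a third-order, 300 Hz Butterworth high-pass, then subtract the median across channels. Call this X.
2. Factor its channel covariance into EΛEᵀ, regularize tiny eigenvalues and calculate W = EΛ^(−1/2)Eᵀ.
3. Find 3σ events in WX. Recalculate the covariance and W from X with those events left out, then transform all of X.
4. Threshold at 6σ of the whitened background, timing each event at its trough.
5. Drop deflections past 20σ, and keep the deeper of troughs within 0.2 ms.

Correlate these counts within each grating direction and plot them against distance. Buy the extra storage before your first session.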